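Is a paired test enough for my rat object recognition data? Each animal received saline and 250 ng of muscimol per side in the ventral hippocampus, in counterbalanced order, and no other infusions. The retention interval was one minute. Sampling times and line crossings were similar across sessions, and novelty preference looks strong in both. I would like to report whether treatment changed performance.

Yes, it is. Interpretation gets difficult when ventral inhibition is blocked with picrotoxin, which can trigger seizure signs and reduce sampling even at "subconvulsive" doses. You gave only muscimol, which activates GABA-A receptors, so that cause is absent. Calculate (novel − familiar)/(novel + familiar) for each session, run your paired test, and report the difference with its confidence interval. Keep your conclusion to the ventral region, because dorsal inactivation can impair one-minute recognition. Published outcomes are inconsistent, so check your interval and placements before generalizing.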